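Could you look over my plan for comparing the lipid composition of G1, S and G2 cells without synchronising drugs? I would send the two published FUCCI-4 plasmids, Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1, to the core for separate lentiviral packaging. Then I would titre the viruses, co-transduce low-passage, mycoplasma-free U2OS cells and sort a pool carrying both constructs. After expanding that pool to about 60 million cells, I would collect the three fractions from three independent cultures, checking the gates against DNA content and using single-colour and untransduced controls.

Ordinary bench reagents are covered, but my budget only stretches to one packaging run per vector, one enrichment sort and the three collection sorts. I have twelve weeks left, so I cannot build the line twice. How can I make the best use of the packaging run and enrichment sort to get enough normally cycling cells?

Your three fractions are distinguished by three of the four reporters. Cdt1 marks G1, Geminin with SLBP marks S, and Geminin after SLBP has disappeared marks G2. H1-Maroon1 is there to show chromosome condensation under a microscope. An ordinary sorter cannot see that, so your G2 fraction will include mitotic cells with or without it.

Meanwhile, that fusion is still a linker histone. It binds chromatin throughout the cycle, and an excess can alter compaction and transcription and slow proliferation. It also lengthens the vector, which may lower your titre. Because it shares a construct with the SLBP reporter, sorting for a clear turquoise signal will tend to select cells with more H1. During expansion to 60 million, the risk is that those cells lag while dim or silenced ones take over. I cannot say that this will happen, but you would find out only after spending both the packaging run and the sort, and for a marker you cannot use.

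The other reporters worry me much less, because they use fragments chosen for timed degradation and lack the full proteins' main activities. Clover and mTurquoise2 are similar enough to recombine if packaged together, but your separate preparations avoid that. Your colour controls cover spectral overlap, and DNA content will check the gates, although it cannot restore a pool that has stopped growing well.

Time still allows a small change. Deleting a cassette should take about two weeks with ordinary reagents. Allow another two for packaging and titring, one or two for transduction and enrichment, and three for expansion, and you have at least two left for collection.

So remove H1-Maroon1 and its linking element before anything goes to the core, and package the resulting mTurquoise2-SLBP vector and the unchanged Clover-Geminin/mKO2-Cdt1 vector separately. I am fairly confident that this gives you the best chance of enough normally cycling cells. Sequence the edited plasmid first, since you only get one run. At enrichment, collect a large pool of moderately bright cells positive for both turquoise and Clover, which identifies cells that carry both constructs and have entered S phase.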